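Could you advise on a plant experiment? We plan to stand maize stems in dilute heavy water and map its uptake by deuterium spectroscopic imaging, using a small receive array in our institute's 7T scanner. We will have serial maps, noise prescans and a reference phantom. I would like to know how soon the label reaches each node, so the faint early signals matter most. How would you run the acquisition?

Scan with the room lighting off at its main breaker, once facilities approve and confirm that oxygen monitoring, ventilation, intercom and emergency lights stay available. Lighting can add deuterium receive noise, which cutting the breaker reduces. The wall switch probably removes less. This is known from one 7T room with a head coil, so treat it as something to check for with your array. Unless repeated noise-only recordings show both off states equally quiet and free of interference, keep the breaker off for stems, prescans and, as a precaution, the phantom.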